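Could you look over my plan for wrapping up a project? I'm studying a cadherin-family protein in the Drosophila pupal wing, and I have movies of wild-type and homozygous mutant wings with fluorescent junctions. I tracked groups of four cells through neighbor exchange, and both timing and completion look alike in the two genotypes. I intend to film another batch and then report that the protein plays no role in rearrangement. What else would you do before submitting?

Make mosaic wings, and score each exchange according to which cells are mutant. A junction's fate can depend on its adhesion relative to competing junctions. Your homozygotes lose the protein everywhere, which may preserve that balance however many you film.

1. Induce small, marked FLP/FRT clones of the same allele.
2. Record the genotypes of all four exchanging cells and those around them, since the protein could act at the group's outer edge.
3. Separate groups by whether the mutant cells are parting, meeting or surrounding, and by how many in each position are mutant. Combining these classes dilutes effects.
4. When wild-type exchanges have finished, score groups as unchanged, stalled at a four-way vertex, completed or abnormally sorted.
5. Divide defective groups by groups scored in each class, and compare with wild-type groups in the same wings and with your homozygotes.

Defects concentrated in mixed groups would suggest sensitivity to differences between neighbors, without proving that natural differences drive exchange. If you submit now, say that exchange is normal under uniform loss and that a role for such differences remains untested.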